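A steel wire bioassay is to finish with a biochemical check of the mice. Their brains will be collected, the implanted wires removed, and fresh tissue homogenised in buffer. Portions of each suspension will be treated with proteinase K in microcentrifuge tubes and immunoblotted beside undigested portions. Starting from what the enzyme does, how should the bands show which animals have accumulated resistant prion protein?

The answer depends on the state of the protein when the enzyme reaches it. Prion protein dried onto steel and digested on that surface can survive without changing size. Here the wires are gone, and the material being digested is undried brain in suspension, so the standard reasoning applies.

Normal prion protein is accessible to proteinase K throughout its length. Complete digestion therefore removes its signal. The disease-associated form has a resistant core and an exposed amino-terminal region. The enzyme removes that region and leaves the core, which runs roughly 6–8 kDa lower.

It follows that a positive brain gives shifted bands, while a brain without detectable resistant protein gives none after digestion. Bands remaining only at their original positions point to an unfinished reaction.

To check the reaction, include known infected and uninfected homogenates, each with and without enzyme. If the infected control does not shift or the uninfected control is not cleared, adjust the digestion and repeat. Then call an animal positive when its digested sample shows the shifted core.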